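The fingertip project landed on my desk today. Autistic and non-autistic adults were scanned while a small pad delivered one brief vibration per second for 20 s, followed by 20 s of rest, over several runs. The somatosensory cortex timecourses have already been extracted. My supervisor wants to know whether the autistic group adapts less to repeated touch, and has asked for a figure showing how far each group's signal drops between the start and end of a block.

What could produce that drop? Adaptation could, but each vibration also leaves an undershoot that subtracts from later responses. The opening peak mostly escapes, while the plateau bears the accumulated cost. Two groups with identical onsets and identical adaptation could thus drop by different amounts, and neither a ratio nor a difference score would help. Above all, I need the dip after the block.

First, I'll convert to percent change from the mean of −4 to 0 s, checking that the signal has recovered by then.

Next, I'll average three windows per person: transient at 4–6 s, sustained at 12–20 s, and offset at 26–30 s. I'll confirm them on the curve pooled across groups. An early window at 8–12 s could already contain undershoot. I'll compare groups on all three measures and on sustained minus transient.

If offsets may differ, I'll redo the sustained comparison in offset-matched subgroups and also fit `sustained ~ group + transient + offset`. I must remember that adjustment could erase a real effect sharing a cause with the undershoot.

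Then I'll simulate an event worth 1 for one second and −0.20 for three, convolved with a single-gamma filter peaking at 5 s and then with our vibration train. With no adaptation included, I'll vary only the negative amplitude to approximate each group's offset and see whether a plateau gap emerges. That check is qualitative, since the parameters aren't unique.

Unequal transients would raise the question of gain. Equal transients, with a shallower dip in the higher-plateau group, would leave undershoot as a possible explanation. A gap surviving with comparable transients and offsets, judged by confidence intervals, would favor altered adaptation, though both mechanisms can operate.

Evidence for this approach is thin, so these checks on our own data matter. I also won't call the dip inhibition, because it could be vascular.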